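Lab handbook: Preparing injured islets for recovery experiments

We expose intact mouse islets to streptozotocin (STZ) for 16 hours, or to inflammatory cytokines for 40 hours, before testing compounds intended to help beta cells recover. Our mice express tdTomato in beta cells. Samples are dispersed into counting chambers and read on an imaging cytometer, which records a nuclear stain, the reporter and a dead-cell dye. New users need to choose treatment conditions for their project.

Dye-positive nuclei come from any cell whose membrane has failed. Cytokines kill both beta and non-beta cells, and STZ does too at slightly excessive doses, despite entering beta cells through GLUT2. A dead-cell count therefore cannot demonstrate beta-specific injury.

1. Compare vehicle with 0.5, 1.0 and 1.5 mM fresh STZ. Expect selective loss around 1 mM and almost no survivors at 1.5 mM. These expectations rest on one laboratory's work, so titrate here. Check cytokine doses likewise.
2. Photograph the islets before dispersal, because disintegration warns of widespread death.
3. Load the supernatant cells with the dispersed islets, because dead cells are shed.
4. Count living red cells, living non-red cells and dead cells. Leave the dead unclassified, since they lose tdTomato.
5. Divide each living count by all cells, dead included, then by the corresponding vehicle fraction. This estimates survival, provided total recovery is similar.
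6. Accept conditions as selective only if beta survival drops and non-beta survival remains near one. If both drop, reduce the dose, since the whole islet is being injured.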